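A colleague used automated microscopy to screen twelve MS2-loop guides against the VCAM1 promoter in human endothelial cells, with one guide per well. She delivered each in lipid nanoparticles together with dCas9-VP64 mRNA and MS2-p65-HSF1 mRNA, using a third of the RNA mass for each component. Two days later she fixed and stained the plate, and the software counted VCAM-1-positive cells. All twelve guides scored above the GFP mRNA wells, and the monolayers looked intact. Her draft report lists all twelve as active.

Titrate the MS2-p65-HSF1 (MPH) mRNA separately against a scrambled guide, and then repeat the screen before listing any guide as active. An oversupply of MPH can stimulate a promoter regardless of targeting. Every guide well contained it and the GFP wells did not, so even twelve useless guides could have passed. Counting cells by microscope is as vulnerable to this as counting them by cytometer.

1. Take 0.8 : 0.00625 : 1 as the provisional mass ratio of dCas9-VP64, MPH and guide. This means roughly 80 ng, 0.6 ng and 100 ng for 100,000 cells, scaled to the number in each well. The screen used over a hundred times as much MPH relative to guide, so halving or quartering it would fall far short.
2. Formulate three separate particle stocks. With the other two RNAs fixed, step MPH down from about 100 ng to 0.1 ng per 100,000 cells, and omit it from one condition. Diluting the original particles would leave their proportions unchanged.
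3. At every step, image wells with a targeting guide, ideally an independently validated one, beside wells with a scrambled guide that also has MS2 loops. Include untreated wells, and use one exposure and threshold throughout.
4. Subtract the scrambled percentage of positive cells from the targeting percentage. Adopt the lowest MPH dose at which this value is nearly maximal and the scrambled wells look close to untreated.
5. Co-encapsulate at that ratio and run a total-dose series with scrambled controls. Should background return, lower MPH first and test it alone to trace the source.

The starting ratio has narrow support and may not suit endothelial cells or these lipids. The scrambled series will show how much background VCAM1 really has. Rank the twelve guides by their margin over scrambled under the new conditions, even if the images are much dimmer.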